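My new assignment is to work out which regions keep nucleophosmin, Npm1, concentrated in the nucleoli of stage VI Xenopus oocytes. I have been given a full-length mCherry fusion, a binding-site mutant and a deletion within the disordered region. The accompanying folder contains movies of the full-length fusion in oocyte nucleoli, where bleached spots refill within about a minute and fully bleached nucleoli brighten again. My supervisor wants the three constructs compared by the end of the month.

Before ordering frogs, I should ask whether oocytes can show a loss of targeting for this protein. They can fail when a newcomer cannot join their existing nucleoli, probably because long-lived complexes already fill its sites. That is the concern with core subunits such as dyskerin, which I would take to embryos.

The movies settle it here. Tagged Npm1 accumulates in these very nucleoli, and recovery of a whole bleached nucleolus means that molecules arrive readily from the nucleoplasm. I will use oocytes as planned and benefit from their large nucleoli.

First, I will confirm that the disordered-region deletion leaves the binding sites intact, so that each construct asks one question.

Next, I will inject about 1 ng of each mRNA into oocytes from the same female, with a fibrillarin group as a positive control. Every group gets two days to express, and a blot will tell me whether the fusions are intact.

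I will then isolate nuclei under oil and image the full-length protein before the mutants. If nucleoplasmic fluorescence obscures the view, I can isolate extra nuclei in oocyte Ringer's solution and give soluble protein 20 minutes to leak out. Only unwashed nuclei will go into the calculation.

My score will be nucleolar intensity over nucleoplasmic intensity, each corrected for background. A fall relative to full-length Npm1 means weaker targeting, and a score near or below one means no enrichment.

For any mutant that fails to concentrate, I will attach an anti-GFP nanobody and coexpress a GFP-tagged resident to see whether it can be pulled in. GFP-Npm1 is the appropriate anchor, since I am studying the granular component.

Finally, if the deletion changes little, I will note that endogenous Npm1 could be carrying it along. Otherwise, this is a routine comparison, and I can start injecting this week.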